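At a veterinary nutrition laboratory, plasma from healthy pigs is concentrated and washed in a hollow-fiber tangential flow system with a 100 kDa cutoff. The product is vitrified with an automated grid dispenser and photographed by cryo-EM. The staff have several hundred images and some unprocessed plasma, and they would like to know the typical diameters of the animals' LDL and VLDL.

Images sum through the ice, so overlapping proteins number about concentration × particle footprint × ice thickness. Any 100 kDa membrane retains immunoglobulins, fibrinogen and some albumin, keeping that number appreciable after washing. Thin LDL disappears into this texture while thicker VLDL remains visible. Therefore, accept grids showing VLDL, expect occasional small vesicles, and call LDL putative. A 35 nm size exclusion column clears protein but depletes LDL, so size LDL after separate density ultracentrifugation. The evidence is qualitative; check by spiking equal purified LDL into buffer and your product.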